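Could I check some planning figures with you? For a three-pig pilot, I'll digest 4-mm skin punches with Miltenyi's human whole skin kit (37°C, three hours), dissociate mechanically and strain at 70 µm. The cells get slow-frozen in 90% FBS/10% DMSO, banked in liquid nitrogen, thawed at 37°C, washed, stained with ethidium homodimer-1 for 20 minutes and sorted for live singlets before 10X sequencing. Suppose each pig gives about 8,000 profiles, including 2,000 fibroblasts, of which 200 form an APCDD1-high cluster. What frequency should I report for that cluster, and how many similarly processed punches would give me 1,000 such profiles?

I get 200 out of 2,000, or 10% of fibroblasts, and 200 out of 8,000, or 2.5% of all profiles. Before scaling that up, I wonder whether freezing could distort expression enough to create or hide the cluster. Transcription effectively stops during freezing, and a quick thaw and wash give only minutes of warm DMSO exposure, against three hours of warm digestion. Sorting also removes the ruptured cells with the worst RNA. Some stress transcripts may rise, but changing the count would require a change in the cells' broader identity signature, which is unlikely.

Next I consider what the digest releases. Pig dermis is dense, and superficial and deep fibroblasts needn't come out equally well. A twofold recovery advantage would make a true 5% look like roughly 10%. That matters for a claim about intact skin, but not for forecasting profiles from the same protocol, because the observed yield already includes those losses.

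Finally, I ask whether tissue or capture is limiting. A 4-mm punch, 2 to 3 mm deep, holds roughly 30 cubic millimetres and might release tens of thousands of cells or more. Recovering 8,000 profiles takes roughly 12,000 to 16,000 loaded cells, so one punch could plausibly supply that after thawing and sorting. However, pooling more punches into one channel at the same loading would still give about 8,000 profiles, so capture has to scale with the tissue.

I would report the cluster as 10% of recovered fibroblasts, or 2.5% of all recovered profiles. Reaching 1,000 takes about 40,000 profiles, which means five punches in total, assuming each pig's 8,000 came from one punch and each additional punch gets the same capture and sequencing. If you pooled punches per pig, multiply five by that number. The three-pig pilot should give about 600, and a sixth punch would add some margin to the full target.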